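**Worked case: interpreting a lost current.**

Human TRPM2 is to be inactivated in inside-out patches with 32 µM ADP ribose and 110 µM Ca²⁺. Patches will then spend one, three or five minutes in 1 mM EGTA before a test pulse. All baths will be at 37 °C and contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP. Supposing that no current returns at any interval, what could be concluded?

Rundown through loss of PIP₂ is the obvious concern, but the lipid is replenished in every bath.

The weaker link is the assumption that removing a source removes its effect. When a second source meets the need, the intervention accomplishes little and the factor appears unimportant. Deleting a bacterial metabolic pathway can leave mosquito larvae developing normally under a heavy inoculum, probably because the added cells supply nutrients anyway.

Here the second source is contamination, which leaves about 1 nM free Ca²⁺ in EGTA. That is tiny beside the activating concentration, but a ligand that favours inactivation must bind the inactivated state more tightly. We could conclude only that channels fail to recover within five minutes at 1 nM. Calling the loss irreversible would go too far.

Human channels appear to be trapped by this Ca²⁺, and they partly recover at low picomolar levels. Follow the EGTA wash with an equally long one in 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA at pH 7.1, retaining PIP₂ and AMP but excluding Mg²⁺ and ADP ribose. Test with a 1–2 s pulse. Current returning only then would support trapping, without implying recovery at the much higher Ca²⁺ of living cells.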